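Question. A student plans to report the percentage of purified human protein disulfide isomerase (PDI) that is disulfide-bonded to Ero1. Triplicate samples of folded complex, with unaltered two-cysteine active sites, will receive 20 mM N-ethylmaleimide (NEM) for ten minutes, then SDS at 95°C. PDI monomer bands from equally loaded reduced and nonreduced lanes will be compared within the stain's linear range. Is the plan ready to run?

Model answer. Saturated bands are the usual concern in densitometry, but these will be in the linear range. The weaker assumption is that the stopping step really stops everything. Where reactants outlast it, products accumulate and are mistaken for what was there originally. The protein partners SpyTag and SpyCatcher, for example, can apparently go on bonding after being boiled in detergent, possibly through refolding.

Here the surviving reactant is probably PDI's resolving cysteine, tucked away from NEM until denaturation lets it attack the adjacent link. Its product is monomer, so a largely linked complex can appear less than a fifth linked, with all three replicates agreeing.

The plan needs two additions, as increasing NEM concentration or time does not recover the bond. The student should measure the partners' molar ratio on a reducing gel after affinity purification and size exclusion. The student should also process a Cys400-to-alanine PDI complex in parallel, expecting mostly linked material of unchanged mobility. Both results belong beside the wild-type percentage, which must be stated as a minimum.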